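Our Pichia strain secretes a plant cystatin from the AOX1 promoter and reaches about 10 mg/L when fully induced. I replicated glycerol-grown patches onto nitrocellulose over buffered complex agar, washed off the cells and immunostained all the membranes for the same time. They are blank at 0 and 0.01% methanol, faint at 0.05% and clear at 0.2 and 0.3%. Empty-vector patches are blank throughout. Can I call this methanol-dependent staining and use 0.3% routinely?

Colony blots can be fully dark without methanol when an AOX1 strain secretes at gram-per-liter levels, probably because even its uninduced output saturates detection. Your strain makes roughly a hundredth as much, and its uninduced patches match the empty vector, so that concern does not apply.

Read the series as you proposed: the staining depends on methanol, and 0.3% is a sensible working concentration. Keep the incubation, washing and development times fixed, carry your existing controls along, and go ahead with routine blots.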